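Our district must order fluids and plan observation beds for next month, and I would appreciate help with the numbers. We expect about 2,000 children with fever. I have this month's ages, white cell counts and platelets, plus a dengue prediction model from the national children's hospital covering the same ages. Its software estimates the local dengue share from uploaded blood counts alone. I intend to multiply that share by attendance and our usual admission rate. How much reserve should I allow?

Your order scales directly with the dengue share, so measure that before choosing a reserve. Software working from counts alone can confuse differences in analysers, referral or other fevers with extra or missing dengue. Errors of a fifth or more are plausible even between similar hospitals, and their direction in your district is unknown. Averaging raw predictions is also undependable, as it favours the national hospital's prevalence.

Use current, representative laboratory diagnoses, or test about 400 febrile children selected randomly across your clinics without regard to score. For the positive fraction π among n children, the 95% margin is 1.96√[π(1 − π)/n].

Expected admissions are 2,000 × π × your admission rate per confirmed case. Multiply admissions by fluid use per admission for the order, and by mean stay in days divided by 30 for average occupied beds. Repeat at the upper limit of π to size a starting reserve, then allow for attendance peaks. Keep testing weekly, because next month's share may differ from today's.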